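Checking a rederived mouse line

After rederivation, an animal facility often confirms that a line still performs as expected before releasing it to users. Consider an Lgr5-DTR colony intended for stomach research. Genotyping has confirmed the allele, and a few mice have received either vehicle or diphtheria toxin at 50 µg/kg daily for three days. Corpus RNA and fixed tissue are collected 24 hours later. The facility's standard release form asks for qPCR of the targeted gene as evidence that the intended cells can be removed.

For this line, release should depend on chief cell counts, because Lgr5 qPCR could condemn a working colony. Lgr5 reports Wnt activity as well as cell identity. Ablation increases stromal R-spondin 3, which is thought to drive expression in the surviving epithelium. Total Lgr5 may consequently remain normal after nearly all chief cells have died, and hybridized sections may remain positive.

Stain sections for the mouse chief cell marker gastric intrinsic factor (GIF), with GSII and Ki67 as costains. In anatomically matched, vertically oriented glands, count GIF+ cells and list those also binding GSII separately. Depletion per animal equals 1 − (GIF+ cells per gland ÷ vehicle mean).

A responsive line shows nearly complete loss of basal GIF+ cells in treated animals only. A threshold of 80–90% is an unvalidated starting value to be adjusted by pilot work. Histology should confirm that the cells are gone.

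Evidence for the sustained Lgr5 signal is modest, and laboratories report differing outcomes. Each facility should compare Lgr5 with GIF counts over time before relying on the transcript.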